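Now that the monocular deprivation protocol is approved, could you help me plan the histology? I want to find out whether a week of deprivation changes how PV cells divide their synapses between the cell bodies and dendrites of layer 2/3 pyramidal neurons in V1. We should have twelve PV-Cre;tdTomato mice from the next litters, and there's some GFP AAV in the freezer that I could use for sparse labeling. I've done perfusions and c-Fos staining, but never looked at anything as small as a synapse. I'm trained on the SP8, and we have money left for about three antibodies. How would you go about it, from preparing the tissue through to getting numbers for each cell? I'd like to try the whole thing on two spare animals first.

I'd fill pyramidal cells sparsely with GFP and count tdTomato boutons that contain VGAT and face a GABA-A receptor α1 punctum on each fill. Gephyrin, the usual marker, can be undetectable at more somatic than dendritic PV synapses, so requiring it could skew the very ratio you want. Buy rabbit anti-α1, guinea pig anti-VGAT and either chicken anti-GFP or rat anti-RFP, whichever native signal is weaker, assuming you can borrow secondaries. If both are bright enough, buy Syt2 instead to verify the boutons, since PV-Cre labeling can be incomplete in juveniles.

Check the virus first. A Cre-dependent one would label your PV cells, and adding Cre would turn on tdTomato in pyramidal cells. With a constitutive virus, try 100 nl at 1:100 and 1:1,000 in opposite hemispheres of your spares, about 250 µm deep, allowing three weeks for expression. For critical period deprivation, around P25 to P32, neonatal injection fits more easily. Use six deprived mice and six sham littermates, sampling binocular V1 contralateral to the treated eye.

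Perfuse with 4% PFA and postfix for just 1 to 2 hours, because the overnight fix that suits c-Fos can mask receptors. Cut 60 µm coronal sections, block in 10% goat serum with 0.3% Triton, and incubate for 48 to 72 hours at 4°C, starting with α1 at 1:500 and the others at 1:1,000. Use 405 for VGAT, 488 for GFP, 568 for RFP and 647 for α1.

On the SP8, scan sequentially with the 63x/1.4 oil objective, a 1 Airy unit pinhole, 60 nm pixels and 0.2 µm steps, then deconvolve. Take eight to ten cells per mouse, each with its soma and two or three dendrites over a fixed range, say the first 50 µm.

Score blind in 3D using Imaris or Fiji, starting with a maximum gap of 0.15 µm between bouton and punctum edges. For each cell, calculate synapses per µm² of soma, synapses per µm of dendrite and their ratio. Compare groups using mouse means or a mixed model. Report total PV contacts too, since an effect confined to confirmed synapses could reflect a change in α1 labeling.

In the pilot, plot α1 density against depth and keep to the range where it's flat, since poor penetration can mimic a difference between compartments. Also shift the α1 channel to check that real pairings comfortably exceed chance, and check that the ratio survives different thresholds. The receptor stain may miss synapses too, so compare the fraction of contacts lacking it in each compartment. Measuring true misses takes an independently identified subset, ideally by EM.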